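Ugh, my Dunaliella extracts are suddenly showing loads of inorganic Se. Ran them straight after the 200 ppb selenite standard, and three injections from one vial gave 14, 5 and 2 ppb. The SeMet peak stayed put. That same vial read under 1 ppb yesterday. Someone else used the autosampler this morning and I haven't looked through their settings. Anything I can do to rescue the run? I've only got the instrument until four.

This looks like carryover from the 200 ppb standard, so the run should be rescuable. Selenite falling across repeat injections while SeMet holds steady fits washout, and the needle wash may have been changed this morning.

1. Check that the needle wash is enabled, with your usual duration, solvent and vial position, and that the reservoir isn't empty. Replace any wash vial and confirm the injection volume.
2. Prime the wash line and rinse the needle and loop several times with your aqueous mobile phase. A mostly organic wash clears selenite poorly.
3. Inject blanks from fresh vials until two in a row are below your quantification limit.
4. Run a fresh aliquot of that extract, since the needle may have contaminated the original vial. A result under 1 ppb means you can carry on.
5. Run a low check standard, then the affected samples in priority order, and finish with a blank and another check. Put any high standard last.

If the blanks plateau, try a run without an injection. On a gradient, a remaining peak implicates the eluent or column, while a clean trace points to the needle seat, valve or blank itself.

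Count back from four now to see how many injections fit. If time runs short, keep today's SeMet values provided their checks passed, and freeze aliquots for repeating the inorganic Se.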